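GFP stripped of its lysines accumulates poorly, possibly through misfolding. The change is meant only to let chains stalled on ribosomes escape disposal and aggregate, but it may also deplete the reporter enough to hide those aggregates.

A domain swap meant to prevent cleavage of the fly receptor Robo3 leaves cleavage intact, yet removes binding to a partner that raises its surface levels. Weak signaling could be wrongly blamed on lost cleavage. Both alterations reach beyond their targets.

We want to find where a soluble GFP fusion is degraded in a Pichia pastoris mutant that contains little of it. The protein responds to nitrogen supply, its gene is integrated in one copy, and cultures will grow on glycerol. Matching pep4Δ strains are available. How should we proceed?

| Alteration | Target | Additional casualty |
|---|---|---|
| Lysine removal | Disposal | Abundance |
| Domain swap | Cleavage | Partner binding |
| PEP4 deletion | Vacuolar digestion | Possibly a nutrient signal for degradation |

Unlike the lysine-free reporter, the deletion risks a false positive. In Saccharomyces, it can restore nearly normal abundance without detectable delivery to the vacuole. In Pichia, treat that as a suspicion, and test delivery directly:

- Stain vacuoles with CMAC and locate the rescued protein.
- With Pep4 present, seek luminal fluorescence and free GFP near 27 kDa.
- Compare mobility across strains, with and without phosphatase treatment. Reduced phosphorylation suggests an upstream effect.

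Name the vacuole only if the protein collects there without Pep4 and releases GFP with it.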